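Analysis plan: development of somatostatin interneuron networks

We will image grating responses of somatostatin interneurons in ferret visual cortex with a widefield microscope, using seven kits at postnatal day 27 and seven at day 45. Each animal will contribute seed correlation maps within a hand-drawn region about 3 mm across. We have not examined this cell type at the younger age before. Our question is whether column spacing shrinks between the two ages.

The primary check will be whether each age group differs from a map containing no columns. A wavelet search always selects a wavelength, and on a broadly correlated map the region's edges can determine it. Similar regions could thus yield consistent values and a false developmental change.

1. We will filter broadly (0.05–3.2 mm), look for repeating patches and check whether correlation dips and rebounds with distance.
2. We will fit Morlet wavelets (k = 7, 24 orientations, 0.5–1 mm in 0.005 mm steps) and average the best local wavelengths per kit.
3. We will fill each kit's region with a constant correlation and repeat the identical fit to obtain its null wavelength.
4. Within each age, we will compare real and null wavelengths with a paired test across kits, reporting both and the confidence interval of their difference.

We will interpret an age difference as a change in spacing only if both groups show repeating patches and depart from their nulls. Otherwise, we will state that spacing could not be established for evoked activity in the failing group.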